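A fungal geneticist would naturally assume that two small secreted proteins that can replace each other will accept the same tag. Yet an identical tag in an identical position can leave one active and the other useless, though correctly delivered. Nobody knows why.

A biochemist might likewise consider Tau's N-terminus a safe place for a bulky enzyme, since the known binding repeats lie far away. That fusion can fail to bind cells while the C-terminal one succeeds, probably because another binding region is masked. In each field, a sensible argument for a design cannot replace testing it.

**Exercise**

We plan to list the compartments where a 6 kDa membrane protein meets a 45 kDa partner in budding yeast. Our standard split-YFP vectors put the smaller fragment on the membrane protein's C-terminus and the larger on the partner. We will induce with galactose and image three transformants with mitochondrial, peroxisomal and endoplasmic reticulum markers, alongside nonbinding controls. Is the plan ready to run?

**Solution**

The whole list rests on a single modified form of a very small molecule. An addition of comparable size can hide a surface that the cell needs to recognise. Trusting the standard vectors resembles trusting the fungal relative, and the tagged C-terminus could be as important as Tau's N-terminus. The match is imperfect, because those failures appear as lost activity, whereas this complex might glow brightly with one destination missing. We would publish an incomplete or false list, so our check must compare locations.

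In leaves, swapping the fragments can preserve fluorescence while changing which organelles show it, probably through obstructed targeting. Terminus and expression level also matter there. For yeast this is a suspicion, but enough to expand the plan. Image both reciprocal pairings against all three markers, giving six combinations plus controls. Repeat with N-terminal tags on the small protein, and compare weak with strong induction. Report any disagreement, and seek confirmation by immunolocalizing the untagged protein before excluding a compartment.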